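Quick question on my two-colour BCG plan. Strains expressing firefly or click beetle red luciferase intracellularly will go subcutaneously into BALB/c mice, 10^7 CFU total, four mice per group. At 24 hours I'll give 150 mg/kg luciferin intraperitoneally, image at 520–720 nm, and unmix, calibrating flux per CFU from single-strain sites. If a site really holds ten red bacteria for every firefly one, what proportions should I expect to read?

The signal begins with luciferin reaching the site and entering the bacteria. Both strains in a mixed site share the same supply, and both enzymes remain inside cells and use bacterial ATP. Differences in expression, substrate affinity and brightness could distort raw photon ratios severalfold, but single-strain calibration absorbs them if imaging is done at the same time after injection. BCG divides too slowly for much differential growth in 24 hours.

The next concern is colour. Firefly emission shifts towards red at body temperature, and haemoglobin preferentially removes its green light, so it resembles click beetle red much more than a room-temperature spectrum suggests. This could defeat unmixing in deep organs or with reference spectra taken in vitro. Under thin skin, however, some of the firefly shoulder at 540–580 nm survives, where the red enzyme emits little, and single-strain sites undergo much the same warming and filtering.

Finally, the light must be assigned to each strain. Roughly 9 × 10^5 firefly bacteria should be detectable, but their estimate is sensitive to spectral mismatch. Misassigning 5% of the red signal, at equal brightness, would change 10:1 to about 6:1. Such errors limit precision without imposing a fixed bias when the references are matched.

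The expected calibrated reading is therefore about 91% red and 9% firefly, with the minority share uncertain by perhaps twofold as a rough estimate. Reference spectra as well as flux per CFU should come from the single-strain sites, at matched depth and temperature, with filters acquired during the signal plateau.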